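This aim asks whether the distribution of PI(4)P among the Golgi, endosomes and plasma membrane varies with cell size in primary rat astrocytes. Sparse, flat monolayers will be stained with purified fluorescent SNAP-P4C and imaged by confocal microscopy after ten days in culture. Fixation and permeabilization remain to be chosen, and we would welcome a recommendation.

Probe penetration through the specimen should be no obstacle in a sparse monolayer. My concern is that the obvious precedents for this target used a different kind of detector. Borrowing a method also imports its compromises, including any that only the original tool required.

Antibody precedent would send the Golgi measurement to digitonin samples and the surface measurement to saponin samples. No astrocyte would then yield a complete distribution to set against its size.

Recombinant P4C escapes that division in HeLa cells, labelling all three pools together. The evidence is mostly qualitative and the cause unknown, so astrocytes need a pilot. Fix for 20 minutes in prewarmed 4% paraformaldehyde with 0.2% glutaraldehyde, quench, and stain on ice for 45–60 minutes with 500 nM probe, 0.5% saponin and 5% BSA. Wash cold and post-fix. Given separately at 100 nM for 30 minutes, GSK-A1, PI4KIIIβ-IN-10 and PI-273 should mainly reduce marker-defined surface, Golgi and endosomal signal, respectively. If they do, use this single preparation throughout.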